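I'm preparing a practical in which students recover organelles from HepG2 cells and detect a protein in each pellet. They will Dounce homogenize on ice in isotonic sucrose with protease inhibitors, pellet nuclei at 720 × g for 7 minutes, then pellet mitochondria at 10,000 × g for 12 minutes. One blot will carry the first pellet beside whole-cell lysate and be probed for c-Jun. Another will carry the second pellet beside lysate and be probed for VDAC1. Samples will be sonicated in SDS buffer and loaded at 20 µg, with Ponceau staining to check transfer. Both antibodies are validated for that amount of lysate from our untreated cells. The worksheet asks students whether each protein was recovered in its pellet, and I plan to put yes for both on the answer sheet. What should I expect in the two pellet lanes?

Both proteins belong where you are looking for them. The transcription factor c-Jun is predominantly nuclear, and 720 × g for seven minutes will bring down nuclei. VDAC1 is embedded in the outer mitochondrial membrane, and 10,000 × g for twelve minutes will collect mitochondria from the remaining supernatant. Your antibodies already detect both in 20 µg of untreated lysate, so there is no need to stimulate the cells to obtain a signal.

The step students will vary most is the homogenization. More strokes release more mitochondria, but also damage nuclei and let some c-Jun escape. Cold isotonic sucrose is a mild medium, though, without the high salt normally used to extract transcription factors, and the inhibitors limit degradation. You are also loading equal protein after removing much of the cytosol. If the first pellet held a third of the cell's protein, it could lose half the c-Jun and still give a stronger band than the lysate.

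Too few strokes would leave intact cells in the first pellet, taking their mitochondria with them. That mainly reduces the size of the second pellet, and 20 µg of it should still be rich in VDAC1. Those intact cells would contribute some c-Jun to the first pellet, just as other organelles will contribute protein to the second. This would matter for a claim of purity, but your worksheet asks only about recovery. Sonication in SDS deals with viscous DNA and solubilizes both proteins, while Ponceau staining will expose a failed transfer.

Expect a c-Jun band at roughly 40 kDa in the first pellet and a VDAC1 band at roughly 32 kDa in the second, each lining up with its band in the lysate. Both will probably be stronger than the lysate bands, although I am less sure of that for c-Jun, and intensities will vary between groups. I am confident about their presence, barring a mishap such as a discarded pellet. Run the practical as planned and put yes for both.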